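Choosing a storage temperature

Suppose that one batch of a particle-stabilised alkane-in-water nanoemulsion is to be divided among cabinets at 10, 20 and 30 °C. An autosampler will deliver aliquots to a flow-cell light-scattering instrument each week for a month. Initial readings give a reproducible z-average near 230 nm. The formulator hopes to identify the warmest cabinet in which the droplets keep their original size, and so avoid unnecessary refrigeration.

Droplets of a slightly water-soluble oil can coarsen for weeks with little movement in their z-average. A warm cabinet could therefore pass this test while a coarse population develops. The reason is unsettled, and the evidence is confined to a few related copolymer-stabilised emulsions, so each new system needs a direct check.

Analytical centrifugation provides one by separating sizes before detection. Analyse replicates of the starting material and of weekly aliquots, all at one measurement temperature. Suitable initial settings are 1% v/v droplets in 2 mm cells, spun in stages from 500 to 4000 rpm. Stokes' law, d = √[18ηv/(Δρa)], gives diameter from aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a.

For each cabinet, draw the volume-weighted cumulative curves on common axes. A shallower rise signals broadening, which may be the most sensitive sign of ageing, while a second step signals another population. Accept the warmest temperature at which both mean and standard deviation stay within replicate scatter and no coarse tail emerges.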